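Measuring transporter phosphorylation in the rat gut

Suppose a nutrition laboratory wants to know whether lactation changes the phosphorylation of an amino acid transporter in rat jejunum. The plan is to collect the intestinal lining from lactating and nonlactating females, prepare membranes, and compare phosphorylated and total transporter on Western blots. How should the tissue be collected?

Scraping off the mucosa is quickest, but it can leave the mouse transporter LAT4 too degraded to blot. Washed villi released with cold EDTA give quantifiable LAT4 blots, although scraping itself may not explain the difference. For a rat protein, this is a reason to check both preparations first.

Divide spare jejunum into three portions. Scrape one directly, and scrape another after washes containing inhibitors. Open and clean the third, then isolate villi at 0–4°C in calcium- and magnesium-free PBS. Shake 1–2 cm pieces through three 10-second washes, rotate for 30 minutes with 2 mM EDTA, and discard the liquid. Add 20 mL PBS, invert gently five times and collect the supernatant. Repeat with 15 vigorous inversions, and pellet the fractions containing villi. Include protease and phosphatase inhibitors at collection and lysis.

Lyse and blot all three portions identically, looking for a quantifiable full-length band. Commit the experimental rats to a preparation that delivers one, accepting scraping only if it preserves that band as well as villi do.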